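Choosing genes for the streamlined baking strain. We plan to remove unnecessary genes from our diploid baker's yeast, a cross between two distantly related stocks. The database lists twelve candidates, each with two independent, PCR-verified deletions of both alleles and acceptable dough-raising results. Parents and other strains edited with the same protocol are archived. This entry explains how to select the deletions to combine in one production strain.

1. Sequence each null's genome alongside its parent and control edits before shortlisting anything. Both nulls may be alive only because they lost heterozygosity across a chromosome, which locus PCR misses.

2. Plot the alternate-read fraction genome-wide at parental heterozygous sites. Tracts going from one half to zero or one reveal the loss, and their absence from controls suggests selection.

3. Advance candidates whose nulls retain heterozygosity and are otherwise sound. Hold those whose nulls all carry large tracts, because their survival and dough performance may not transfer to the production strain.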